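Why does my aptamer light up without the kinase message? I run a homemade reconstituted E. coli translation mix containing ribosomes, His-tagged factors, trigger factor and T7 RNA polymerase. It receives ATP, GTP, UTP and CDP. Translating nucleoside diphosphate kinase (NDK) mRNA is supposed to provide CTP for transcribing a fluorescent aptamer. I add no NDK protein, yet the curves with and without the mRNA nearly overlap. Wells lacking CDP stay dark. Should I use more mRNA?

Take out the trigger factor first. It is dispensable for translation, and its preparations can hold substantial host NDK activity even after stringent repurification. More mRNA will do little if CTP is already being made. Just 0.1% contamination of a micromolar component supplies nanomolar NDK, so the other stocks need attention too.

1. Screen each stock now and again after cleanup. Use double its working concentration in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate, with 2.5 mM ADP and 1.25 mM CTP. After two hours at 37°C, quantify ATP with a fluorometric kit. Run a CTP-free partner to reveal myokinase, which needs only ADP.

2. Put all other tagged proteins, including the polymerase, through two consecutive affinity columns. Try washing with high salt and nonionic detergent, and let the screen guide changes.

3. Make ribosome buffer from 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute the ribosomes twentyfold in it, supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin for two hours at 150,000 g and 4°C. Rinse and redissolve in ribosome buffer with 30 mM KCl, then wash again. Finish with three cycles of tenfold dilution in the low-salt buffer and reconcentration on a 30 kDa filter.

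4. Assay the rebuilt mix beside a blank and NDK standards of 1.6 and 16 nM. Then check that fluorescence responds to the message.

5. Check protein output, expecting some loss. Hold back some old mix for expression tests, since enough NDK to drive your reaction may be too little to quantify on a gel.

The advice comes from a single lab, and nobody should assume these washes are the best possible. Also compare CTP background with and without creatine kinase and myokinase individually, since their contribution is unresolved.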